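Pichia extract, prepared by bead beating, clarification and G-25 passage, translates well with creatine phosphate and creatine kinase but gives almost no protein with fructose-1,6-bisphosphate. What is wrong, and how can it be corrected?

My best bet is that the G-25 step removed small molecules that glycolysis needs. Creatine kinase regenerates ATP in one step, whereas fructose-1,6-bisphosphate (FBP) needs the whole lower pathway. Remake the extract without gel filtration or dialysis: clarify at 1,500 g for five minutes, then 8,000 g for ten, and use the supernatant directly. Start with 35% extract and 20 mM neutralised FBP, keeping the usual ATP and GTP. Exactly what the column removes is uncertain, and adding back NAD+ and phosphate does not appear to replace it. Leave NAD+ out of crude extract, where it can lower yields.

FBP can outperform creatine phosphate in crude Pichia extract, but check yours by desalting only a portion and testing both energy sources in both portions.

If that is not enough, consider these causes in order:

- FBP and phosphate may be binding magnesium. Titrate an extra 0 to 6 mM in 1 mM steps, since the creatine phosphate optimum may not transfer.
- The reaction may be acidifying. Check the pH at the start and after an hour, and use 50 mM HEPES-KOH at pH 7.4 to 7.6 if it falls below about 7.
- NADH recycling or glycolytic capacity may be poor, because Pichia ferments much less readily than Saccharomyces. Rescue by 2 to 5 mM acetaldehyde points to recycling. Try 0.1 mM thiamine pyrophosphate to support pyruvate decarboxylase, which supplies the acetaldehyde that reoxidises NADH. Make the next extract from cells growing exponentially on glucose.
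- The FBP salt may be inhibitory. Avoid barium and calcium salts, and remember that 20 mM trisodium FBP brings 60 mM sodium.

The quickest way to separate these is to add FBP to a working creatine phosphate reaction. If translation collapses, look at magnesium, pH and the counterion. If it survives, ATP regeneration is the problem. On the same plate, test FBP with and without 10 mM potassium phosphate, and measure ATP in quenched samples at 0, 15 and 60 minutes. Programme these reactions with mRNA so that transcription does not confuse the result.

To rescue your existing extract, try adding back some of the small molecule fraction from the column. Meanwhile, or if your application needs desalted extract, about 25 mM creatine phosphate with creatine kinase remains your dependable option.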